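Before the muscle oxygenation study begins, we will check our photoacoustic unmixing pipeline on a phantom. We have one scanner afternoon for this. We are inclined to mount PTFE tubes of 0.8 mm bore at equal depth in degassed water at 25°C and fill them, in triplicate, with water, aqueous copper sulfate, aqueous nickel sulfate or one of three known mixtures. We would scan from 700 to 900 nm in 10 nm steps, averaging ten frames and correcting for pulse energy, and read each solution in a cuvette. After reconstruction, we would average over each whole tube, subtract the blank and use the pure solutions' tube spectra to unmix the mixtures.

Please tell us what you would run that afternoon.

Using pure solutions measured in the same tubes is a strength of this design. Water absorbs more toward 900 nm, but at equal depth that coloring is shared by references and mixtures, as are the effects of the PTFE wall. Both salts are photostable, so bleaching over the sweep is no concern.

What the outline leaves open is concentration. Copper sulfate at 0.5 M absorbs strongly enough near 800 nm to remove roughly two thirds of the light crossing a 0.8 mm bore. Its whole-tube spectrum would be flattened, and mixtures would be flattened by different amounts, so they would cease to be linear sums of the references.

Concentrated sulfate also raises the efficiency with which heat becomes sound. Nickel absorbs much more weakly than copper, so matching their absorption can require molar nickel, whose reference tube would then be disproportionately loud. A 30% difference in efficiency would make an equal mixture read about 43:57, even with an excellent spectral fit. Blank subtraction would not remove this, and the cuvette readings would look perfectly additive. The exact bias is uncertain, but the risk is that a correct pipeline gets blamed for the phantom's behavior. Both effects shrink with dilution, at some cost in signal.

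I would run your scan and analysis as proposed, with the stocks set at about 0.05 M copper sulfate and 0.3 M nickel sulfate and mixed at 25:75, 50:50 and 75:25 by volume. These should give peak absorption coefficients near 1.4 per centimeter, probably ample in clear water, with only about 10% attenuation across the bore. Any remaining bias from the solutions should be a few percentage points at most, so substantially larger errors would give you reason to examine the pipeline before moving to muscle.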